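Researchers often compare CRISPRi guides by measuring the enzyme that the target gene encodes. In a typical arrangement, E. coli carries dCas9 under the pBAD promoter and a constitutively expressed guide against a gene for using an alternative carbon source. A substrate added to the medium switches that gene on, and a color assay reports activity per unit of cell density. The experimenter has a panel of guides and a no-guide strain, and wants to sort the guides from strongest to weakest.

**What about this pairing of promoter and target deserves attention?** Turning on pBAD means adding a sugar, and genes for alternative carbon sources are often repressed by sugars. The standard 0.2% arabinose can depress a target such as gusA so far that poor guides look effective. Treating the control identically exposes the effect but leaves little signal with which to separate guides.

**Which condition should come first, and how is it judged?** Begin with no arabinose as the main experiment. The uninduced promoter can make enough dCas9 for a good guide to leave only about one percent of activity. Grow the no-guide strain with and without substrate, and a few likely strong guides with substrate. Favor guides targeting the non-template strand within about 500 bases of the start codon. If substrate strongly activates the control and good guides return activity toward baseline, run the whole panel that way, dividing induced control activity by each guide's activity.

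**When should that default change?** If all guides are weak, raise arabinose gradually from very low levels while confirming that control activity holds. Targets indifferent to arabinose allow normal induction, and timed knockdown requires a tighter promoter. Support for this approach comes from gusA, so pilot each new target, construct, strain or medium.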